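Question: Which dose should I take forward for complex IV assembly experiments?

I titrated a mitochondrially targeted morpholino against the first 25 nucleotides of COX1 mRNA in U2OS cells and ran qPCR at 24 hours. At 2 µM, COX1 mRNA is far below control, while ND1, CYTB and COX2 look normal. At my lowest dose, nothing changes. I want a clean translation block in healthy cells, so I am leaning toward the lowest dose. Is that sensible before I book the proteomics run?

Best answer: Only COX1 fell, while three other mitochondrial messages held steady. That pattern fits an on-target effect. Although morpholinos don't cleave RNA, blocking COX1 translation this way can cause a fast, large loss of its mRNA in cultured human cells, unlike in isolated mitochondria. Choosing a dose for unchanged RNA could mean choosing one that does nothing.

Instead, label new mitochondrial proteins under emetine across your titration. Take the lowest dose that strongly suppresses COX1 synthesis while sparing the other products. Synthesis should drop within three hours, whereas existing protein takes days to decline.

At that dose, calculate 2^(−ΔΔCt) against both a nuclear reference and your untargeted transcripts, and check mitochondrial DNA. Judge specificity within 48 hours, since other messages can dip later. Add a morpholino binding around nucleotide 200, which should leave translation and RNA alone.

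Verify all this in your U2OS cells and for any further target, as transcripts differ. Impaired translation is only the suspected cause: labs get lower, higher or unchanged COX1 mRNA with ribosome inhibitors, and nobody knows why.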